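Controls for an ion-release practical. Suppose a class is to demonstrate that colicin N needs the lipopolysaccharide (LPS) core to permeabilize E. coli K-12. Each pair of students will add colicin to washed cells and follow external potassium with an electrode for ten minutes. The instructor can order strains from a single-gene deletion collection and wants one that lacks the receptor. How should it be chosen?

Choose a deletion in a transferase that builds the binding site, preferably ΔwaaF. Cutting off a sugar's supply need not have the same effect as removing the enzyme that attaches it. The UDP-glucose supply mutant ΔgalU releases potassium almost like wild type, and would suggest to the class that core glucose is irrelevant.

At 100 molecules per cell, over seven minutes at 37°C, neither ΔwaaF nor the glucose transferase mutant ΔwaaG shows induced efflux. The probable reason is that colicin N does not bind specifically to LPS ending before the first glucose. ΔwaaF has the advantage of also being resistant by growth, where ΔwaaG and ΔgalU are both partly sensitive. The position of the defect matters, since the branch heptose mutant ΔwaaQ still gives some efflux.

Before the practical, record the parent, ΔgalU, ΔwaaG and ΔwaaF with and without colicin, using the class dose and the full ten minutes. Confirm that the parent responds, and issue ΔwaaF once its treated trace matches its untreated one.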